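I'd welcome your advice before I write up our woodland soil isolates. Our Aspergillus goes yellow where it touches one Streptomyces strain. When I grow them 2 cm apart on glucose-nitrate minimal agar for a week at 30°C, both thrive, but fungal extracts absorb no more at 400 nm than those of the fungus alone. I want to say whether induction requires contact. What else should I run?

Reporting a contact requirement now could mistake an underdosed fungus for an absent signal. Even minimal agar produces dense growth on which induction can be barely visible, possibly because too many cells share the inducer.

Repeat with sparse mycelium. Make the base agar with only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, adding no carbon or nitrogen. Cut pairs of 15 mm wells at several spacings. Fill the fungal well with your minimal agar and the bacterial well with M79 agar. Add 1 µL of spores to each, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively.

Over about a week at 30°C, watch for yellow in the thin growth facing the bacterium before they touch. If it is weak, lower fungal density again. Exclude hidden contact by enclosing the bacterium in dialysis tubing, which weakens the colour, and identify the pigment by LC-MS.

Support for this layout comes from a single pairing, so check on fungus-only plates that your isolate spreads and remains uncoloured.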